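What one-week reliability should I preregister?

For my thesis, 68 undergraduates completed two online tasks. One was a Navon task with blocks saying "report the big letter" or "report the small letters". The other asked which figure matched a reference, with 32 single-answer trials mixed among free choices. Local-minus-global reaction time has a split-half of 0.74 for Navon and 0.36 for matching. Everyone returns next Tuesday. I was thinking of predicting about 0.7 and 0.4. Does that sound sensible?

Best answer: I would swap them, predicting 0.3-0.4 for Navon and 0.6-0.7 for matching.

Retest is approximately stability × √(R₁ × R₂), where each session's R is 2h/(1+h) and h is its split-half. You have effectively assumed similar stability for both tasks. When the level is dictated, however, even error-free scores correlate only about 0.3-0.5 across sessions, probably because they reflect temporary states. Your Navon R of 0.85 multiplied by 0.4 gives 0.34.

Bias seems far more persistent when nobody is told where to attend, whether you record choices or latencies. Your matching R of 0.53 is no hard limit. Each half has at most eight trials per median, and with your sample the plausible range extends to around 0.7.

Label the matching prediction tentative, as its support is narrow and your procedure may matter. After Tuesday, resample participants to get intervals for both kinds of correlation, then solve the equation for stability. If matching retests at least as well as its split-half, give it more trials before considering dropping it.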